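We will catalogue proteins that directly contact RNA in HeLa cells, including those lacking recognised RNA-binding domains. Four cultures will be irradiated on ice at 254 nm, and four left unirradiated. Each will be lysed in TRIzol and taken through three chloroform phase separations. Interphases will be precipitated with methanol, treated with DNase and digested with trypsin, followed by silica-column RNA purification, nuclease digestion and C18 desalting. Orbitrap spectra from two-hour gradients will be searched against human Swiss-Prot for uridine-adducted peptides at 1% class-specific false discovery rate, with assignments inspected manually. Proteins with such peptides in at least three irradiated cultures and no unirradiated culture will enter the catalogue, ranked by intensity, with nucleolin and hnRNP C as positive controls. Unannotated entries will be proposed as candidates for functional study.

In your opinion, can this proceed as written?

The main question is whether a protein could meet your entry criteria without having touched RNA. The TRIzol interphase is certainly impure, retaining glycoproteins and DNA-associated material even after repeated separations. That would matter if presence in the interphase counted as evidence. Here, however, trypsin digestion precedes silica purification, which enriches peptides attached to RNA, and identification requires a uridine adduct on the peptide itself. Ordinary contaminants and indirect partners in a complex would lack that signature.

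Ultraviolet light can also crosslink proteins to DNA, but DNase treatment depletes that material, and uridine differs in mass from the DNA nucleosides. Natural modifications or noncovalent nucleotide associations could mimic an adduct, although these should also appear in the unirradiated cultures and be excluded. Incorrect spectral assignments deserve particular attention because adduct searches enlarge the search space, and false hits would look like novel binders. Your class-specific error rate prevents plentiful unmodified peptides from masking those errors, while manual inspection and recurrence in three cultures reduce the risk further.

The remaining limitations mostly affect coverage. Crosslinking at 254 nm is inefficient and favours uridines in single-stranded RNA, so some proteins that bind duplexes or the backbone will be missed. Intensity also reflects abundance, crosslinking efficiency and ionisation, so the ranking will not measure affinity. Neither limitation undermines the catalogue, because you draw no conclusion from absence and do not use rank to decide membership. Likewise, contact need not imply function, but you propose unannotated proteins only as candidates for further study. Nucleolin and hnRNP C are suitable checks that recovery and searching have worked.

I would proceed as written. I am fairly confident that the risk of false entries is low, because each rests on a reproducible, irradiation-dependent chemical link between a peptide and RNA, and that evidence holds whether or not the protein has a recognised binding domain.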